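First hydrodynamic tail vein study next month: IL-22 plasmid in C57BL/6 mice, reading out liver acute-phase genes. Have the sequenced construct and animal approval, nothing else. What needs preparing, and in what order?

Order mice and book injection training now, since technique is the main risk. Practice delivering saline at 8 to 10% of body weight in 5 to 7 seconds, using warmed tails and a 27-gauge needle.

Meanwhile, obtain the matching empty vector, prepare both plasmids endotoxin-free, and order an IL-22 ELISA and qPCR primers for Saa1, Lcn2 and reference genes. Confirm secretion from transfected 293T cells.

Next, pilot 1 and 10 µg in three mice each, with empty-vector controls, checking serum IL-22 at 24 hours.

Finally, run six to eight mice per group, including empty-vector and uninjected controls. The injection itself induces acute-phase genes, so harvest around days 3 to 7, and decide beforehand to exclude slow or incomplete injections.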